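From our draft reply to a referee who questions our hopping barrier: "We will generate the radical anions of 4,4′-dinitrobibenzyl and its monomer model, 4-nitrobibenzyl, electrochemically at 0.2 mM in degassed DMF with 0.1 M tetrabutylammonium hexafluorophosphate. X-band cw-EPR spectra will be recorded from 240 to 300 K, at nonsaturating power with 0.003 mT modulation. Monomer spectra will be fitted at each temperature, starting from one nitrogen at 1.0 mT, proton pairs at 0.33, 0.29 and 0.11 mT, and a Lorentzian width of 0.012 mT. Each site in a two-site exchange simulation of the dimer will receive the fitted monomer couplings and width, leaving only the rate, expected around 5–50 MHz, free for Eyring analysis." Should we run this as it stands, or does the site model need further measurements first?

The main question is whether the monomer represents one site of the dimer. It retains the nitroaryl ring and the ethylene bridge, lacking only a remote nitro group beyond two saturated carbons. The conformation-sensitive methylene coupling should therefore transfer well. Solvation and ion pairing can shift the nitrogen coupling, but both compounds share solvent and electrolyte, and refitting at every temperature prevents that drift from being read as a change in rate.

The borrowed linewidth could matter if hopping added little to it, since the dimer may tumble somewhat differently. Taking the slowest expected rate as 5 × 10⁶ s⁻¹, lifetime broadening contributes about 0.03 mT peak to peak, already well above 0.012 mT, and it grows roughly tenfold across the expected range. An assumed 20% error in intrinsic width would shift the slowest rate by about 7% and the faster ones much less. Nor is the rate lost in the fast limit, because the nitrogen splitting corresponds to 28 MHz, or 1.8 × 10⁸ rad s⁻¹, leaving the spectra sensitive to exchange. Modulation at a quarter of the intrinsic width and nonsaturating power add little distortion.

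Intermolecular electron transfer could imitate hopping, but even an assumed rate constant of 10⁹ M⁻¹ s⁻¹ gives only 2 × 10⁵ s⁻¹ at 0.2 mM. That is 4% of the slowest expected rate, and the monomer width already absorbs a similar contribution.

What the monomer cannot model is a second reduction. Weakly interacting nitro groups should have closely spaced potentials, so extensive electrolysis risks producing a diradical dianion whose spectrum could bias a one-parameter fit. This concerns sample preparation and is easily limited. For independent sites, passing 0.1 electron per molecule leaves the dianion at under 3% of the monoanion concentration, and repulsion between the charges should lower it further.

The site model can be used with good confidence and needs no further measurements. The experiment should go ahead as drafted, with the dimer reduced only to about that extent.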